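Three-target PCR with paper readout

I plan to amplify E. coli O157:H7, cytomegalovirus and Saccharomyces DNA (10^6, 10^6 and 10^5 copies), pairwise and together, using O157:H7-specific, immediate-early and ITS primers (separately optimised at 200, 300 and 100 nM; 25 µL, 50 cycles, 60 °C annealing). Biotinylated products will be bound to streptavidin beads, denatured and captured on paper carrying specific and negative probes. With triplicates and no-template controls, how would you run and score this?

Let's start with what ordinary PCR assumes: accessible DNA and primers that mainly meet their own targets. Our purified templates are suitable, but six primers together could form dimers or misprime. With at least 100,000 starting copies and annealing at 60 °C, intended products have a large head start. Any late by-products would also need probe-complementary sequence to give a specific spot, so false calls are unlikely.

Multiplexing also assumes that no target exhausts the reaction first. Yeast ITS occurs in roughly 100 to 200 copies per genome, so if we counted genomes, it starts ahead. However, its 100 nM primers cap its yield, and we only need presence or absence.

Finally, probe capture normally uses free single strands, whereas ours are tethered to beads. We need paper that lets unbound beads wash through and probes complementary to the retained strand. Single-target runs and negative probes will readily check both.

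We would run the three singles, three pairs, triple mixture and no-template control in triplicate, with one biotinylated primer per pair. We bind with enough beads for all the biotinylated primer, strip the other strand with alkali, wash, neutralise and apply the beads to the paper. We score a spot positive when it exceeds a preset background threshold, such as the negative mean plus three standard deviations, with no-template controls blank. We should see the two matching spots for each pair and all three for the triple. After 50 cycles, intensity will not measure starting copy number.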